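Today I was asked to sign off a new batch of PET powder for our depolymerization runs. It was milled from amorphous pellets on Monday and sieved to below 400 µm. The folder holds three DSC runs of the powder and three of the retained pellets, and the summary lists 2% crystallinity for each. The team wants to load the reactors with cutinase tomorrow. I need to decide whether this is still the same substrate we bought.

I must first compare how far the heat capacity jumps at the glass transition on first heating. Only the readily digested mobile amorphous fraction (MAF) produces that jump. Milling can turn it into resistant rigid amorphous fraction (RAF) while crystallinity stays at 2%.

I will divide the midpoint baseline separation (W/g) by the heating rate (K/s) for ΔCp. Then MAF = ΔCp/(0.405 J/(g·K)), and RAF = 0.98 − MAF. If the powder has less MAF and more RAF than the pellets, beyond measurement uncertainty, I will reject the batch.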